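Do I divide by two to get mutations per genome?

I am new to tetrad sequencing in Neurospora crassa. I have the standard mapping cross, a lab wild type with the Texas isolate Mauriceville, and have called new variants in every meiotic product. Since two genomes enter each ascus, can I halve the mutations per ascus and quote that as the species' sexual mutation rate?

That figure would be about half the rate of a strain with working repeat-induced point mutation (RIP). Mauriceville (FGSC2225) is naturally mutant for rid and stays largely RIP-deficient beside a proficient mate. You would be blending a genome that gains well over a hundred mutations with one that gains about five.

The essential fix is to keep two tallies. Use the parental sequences to identify the haplotype around each 2:2 mutation, and enter it once under that parent. Report 3:1 cases apart.

Within each tally, separate duplicates (self-matches of at least 100 bp above 65% identity), their 400 bp flanks, and other DNA. Then use rate = Σ(class count ÷ fraction of simulated mutations detected) ÷ asci, with no further halving.

Verify your lab strain too. It should have intact rid and nearly nine in ten mutations in duplicates, mainly C-to-T or G-to-A. If so, quote its rate, and use that strain for any duplications you want mutated. Give Mauriceville's figure separately, since its residual activity is not well established. A species-wide claim needs several crosses with different proficient strains.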